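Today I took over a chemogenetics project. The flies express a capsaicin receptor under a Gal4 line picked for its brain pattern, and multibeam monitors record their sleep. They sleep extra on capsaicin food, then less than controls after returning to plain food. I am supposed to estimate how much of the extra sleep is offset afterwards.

Ordinarily I would divide sleep lost by sleep gained, but that assumes one causes the other. Ventral nerve cord cells in this driver could cause the loss while brain cells cause the gain. That possibility rests on one other driver, so I will test it here. I will repeat with and without tsh-Gal80, confirm by imaging that only cord labelling disappears, and test whether Gal80 changes each phase, corrected for baseline and controls. If the gain stays comparable but the loss vanishes, I should not report a homeostatic offset.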